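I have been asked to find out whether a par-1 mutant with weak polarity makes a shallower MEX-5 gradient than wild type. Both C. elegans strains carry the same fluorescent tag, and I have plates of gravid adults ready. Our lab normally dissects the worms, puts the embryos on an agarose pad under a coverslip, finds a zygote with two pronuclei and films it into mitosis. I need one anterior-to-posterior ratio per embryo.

That coverslip squeezes embryos, and a weak mutant squeezed while establishing polarity may give erratic ratios. Wild type generally copes, so matching the mounts won't cancel this. I'll let polarization happen in the uterus, mount straight after dissection and stage immediately in transmitted light. In both strains, I'll keep only zygotes whose maternal pronucleus was already migrating, or further along, when the coverslip landed. Merely seeing two pronuclei won't do, and neither will waiting on the slide. The evidence comes from one allele, so I'll check mine by comparing separate early and late mounts measured at one stage.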